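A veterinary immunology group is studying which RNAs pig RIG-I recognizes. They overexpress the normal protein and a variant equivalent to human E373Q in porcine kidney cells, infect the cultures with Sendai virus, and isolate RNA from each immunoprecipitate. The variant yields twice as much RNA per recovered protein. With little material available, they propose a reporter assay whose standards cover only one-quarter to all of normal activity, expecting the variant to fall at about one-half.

Extend the standards down to the detection limit, and prepare for the variant RNA to show almost no activity.

**1. Why is one-half a poor forecast?** It presumes that the variant still collects its normal share of viral RNA. Hydrolysis-deficient human RIG-I recovers essentially non-stimulatory RNA, probably because host duplexes that it cannot release occupy it instead.

**2. How should the group measure the gap?** They should transfect equal masses, starting around 250 ng per well of a 24-well plate, and subtract background defined by irrelevant-protein and RNA-binding mutant pulldowns. The wild-type mass giving the same signal, divided by the mass transfected, is A. With doubled yield, 2 × A near one supports dilution, while a much lower value means stimulatory RNA is missing. A background reading gives an upper bound.

**3. Must the pig protein behave like the human one?** No, that needs testing. They should look for selective 28S enrichment, quantify viral RNA in inputs and pulldowns to separate poor capture from reduced infection, and combine the preparations to check for inhibition.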